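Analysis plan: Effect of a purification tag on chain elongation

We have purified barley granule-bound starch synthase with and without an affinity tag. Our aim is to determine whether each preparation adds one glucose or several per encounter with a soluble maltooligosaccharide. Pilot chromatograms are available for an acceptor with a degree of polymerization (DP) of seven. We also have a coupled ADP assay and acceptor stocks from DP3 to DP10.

Each preparation will be tested on DP9 and DP3 in parallel, with sampling until donor depletion. The DP7 pilot cannot settle the mechanism, because activity rises about threefold at DP8, where apparently distributive elongation gives way to apparent processivity. Assuming equal rates would therefore misread repeat encounters as retention.

Our distributive reference will be dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), with c the molar concentration and k each length's measured subsaturating rate. At matched glucose incorporation, early long products exceeding this prediction will support processivity. Because the threshold evidence is indirect, conclusions will be specific to each length.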